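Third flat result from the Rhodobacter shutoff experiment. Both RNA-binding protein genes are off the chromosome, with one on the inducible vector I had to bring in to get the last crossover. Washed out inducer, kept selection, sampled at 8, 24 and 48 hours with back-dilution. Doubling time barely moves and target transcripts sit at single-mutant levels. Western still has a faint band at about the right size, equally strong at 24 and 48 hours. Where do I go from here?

I'd stop the washouts and try to cure the plasmid. A band that holds steady from 24 to 48 hours despite back-dilution suggests leaky expression, and keeping selection keeps its source. Needing the vector for the last crossover doesn't prove that the pair is essential, since biased recombination or slightly slower growth can hide a viable double null.

Freeze the current strain, then passage several cultures for 20 to 30 generations without antibiotic or inducer, plate for single colonies and patch 100 to 200 with and without antibiotic. Wait a week or more for small colonies, since those may be the ones you want. Treat a single mutant carrying the same plasmid identically to see how readily it is normally lost. Confirm sensitive clones by PCR and freeze several immediately.

Sequence their genomes alongside the parent and the plasmid-bearing strain even if they grow alike, as all would share a mutation acquired during construction. Test any extra mutation by supplying the intact gene, where poorer growth suggests suppression, and by disrupting it alone in the parent. Then measure growth and transcripts beside plasmid-free wild type and singles, without antibiotic or inducer, and check that any phenotype complements.

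Meanwhile, run PCR for both genes to exclude a surviving chromosomal copy, pairing an internal primer with a chromosomal flank for the covered gene. The other possibility is that the band is a cross-reacting protein and depletion has already worked. RT-qPCR on your 48-hour RNA, with a no-RT control, will give an early indication, and a western of a cured clone will settle it. If the band disappears, it was leak. If it persists with both genes absent, it is background, and unchanged transcripts would then mean that the second deletion adds little under these conditions.

If the control loses the plasmid readily and the double never does, or cured clones are very sick or depend on suppressors, you have good evidence that the cells need one of the proteins. In that case, lower basal expression with a weaker ribosome binding site or a single chromosomal copy, and grow with the least inducer that supports growth before washing out. If neither strain loses it, the vector is simply stable, so displace it with an empty plasmid of the same incompatibility group carrying a different marker.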